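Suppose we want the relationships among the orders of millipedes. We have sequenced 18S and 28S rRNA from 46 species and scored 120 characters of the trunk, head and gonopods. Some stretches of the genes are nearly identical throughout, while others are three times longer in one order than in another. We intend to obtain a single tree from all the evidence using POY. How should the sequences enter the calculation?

Selection preserves rRNA's folded core while peripheral regions change length, so many alignments are possible. POY minimizes S(A,T) + M(T), the sequence and morphological costs, over alignments A and trees T.

Morphology's tree therefore beats a rival whenever its morphological saving exceeds its sequence penalty. Realignment can shrink that penalty, even under equal costs, concealing real conflict.

It follows that A needs independent restrictions, which secondary structure supplies. Load structurally homologous positions as prealigned, optimize each ambiguous region separately, and place non-homologous helices in different fragments. Conflict at fixed positions then retains its full cost.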